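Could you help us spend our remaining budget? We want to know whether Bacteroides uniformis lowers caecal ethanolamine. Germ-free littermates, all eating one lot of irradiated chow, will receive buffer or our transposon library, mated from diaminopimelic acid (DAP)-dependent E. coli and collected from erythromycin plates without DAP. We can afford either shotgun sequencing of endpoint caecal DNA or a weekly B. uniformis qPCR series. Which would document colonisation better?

Diet is the usual worry with ethanolamine, but a single chow lot across both groups takes care of that.

What separates your options is whether they can see something you didn't mean to give. A strain used only for construction, and held back by just one obstacle, may travel with the product and thrive once it lands somewhere uncontested. An assay aimed at the intended strain stays reassuring throughout.

Your construction strain is E. coli, which can consume ethanolamine. If it established itself, you could see a fall and wrongly assign it to B. uniformis.

Choose the shotgun sequencing. The donor can persist despite antibiotic and DAP withdrawal, possibly on residual DAP, and no number of B. uniformis qPCRs would expose it. Include buffer-dosed mice, extraction blanks and a sample spiked with donor. Beforehand, for the price of a few plates, incubate the outgrown inoculum aerobically with and without DAP, and clean up the library if donor appears. Should donor markers and culture confirm it in the mice, report a mixed exposure, and repeat the ethanolamine comparison with pure B. uniformis before naming the consumer.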